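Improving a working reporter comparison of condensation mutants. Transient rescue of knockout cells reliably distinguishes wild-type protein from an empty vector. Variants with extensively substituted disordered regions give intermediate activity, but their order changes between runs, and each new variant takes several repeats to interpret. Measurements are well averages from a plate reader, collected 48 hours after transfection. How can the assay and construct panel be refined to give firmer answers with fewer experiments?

Measure activity against protein level in single cells. The changing order most likely reflects differences in transfection and expression, which well averages cannot separate from intrinsic activity.

- Tag each variant with a monomeric fluorescent protein and read a fluorescent reporter by flow cytometry or imaging. Compare activity within matched expression bins, aiming for several hundred cells per bin.
- Try 24 hours and less expression plasmid, keeping total DNA constant, because high expression can hide condensation defects.
- Run all variants together on three separate days, with wild type and empty vector on each plate. Scale results between those controls, and treat days as the replicates.
- Replace heavily substituted one-offs with a graded series changing perhaps a quarter, half and all of one residue type. Use two different patterns at the intermediate levels, plus a deletion, since a trend is easier to establish than a ranking. For aromatics, change the commonest type to serine and mutate the rarer ones separately, as they may support activity independently of condensation.
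- Image the same constructs to find the expression level at which foci appear, and check localisation and protein size. One active variant without foci argues that visible foci are dispensable, even if broader mutants fail.

If you must keep the plate reader, use four plasmid doses, a co-transfected normaliser and a measurement of variant protein, then compare the curves. If variation persists, move to inducible stable pools. Variants that still overlap at matched expression should be reported as indistinguishable, as further repeats are unlikely to change the biological conclusion.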